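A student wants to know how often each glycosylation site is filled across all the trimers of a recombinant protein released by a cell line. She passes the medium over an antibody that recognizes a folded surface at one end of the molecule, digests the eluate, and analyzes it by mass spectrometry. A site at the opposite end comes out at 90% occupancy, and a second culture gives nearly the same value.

Question 1. Can she conclude that this site is 10% vacant in secreted trimer?

No, because vacancy could be 30% or more. The antibody selects whole molecules by shape, and those it misses may lack glycans anywhere, including the opposite end. Her second culture went through the same filter.

Question 2. What should she measure instead?

She should measure tagged protein captured through its tag, with trimers isolated by size exclusion and checked on a native gel. The sizing step matters because tags also recover monomers and dimers. Occupancy is G/(G + U), where G and U are the glycosylated and unglycosylated peptide signals.

Question 3. Could she simply subtract 20 points from her original values?

She could not. The evidence for that magnitude is thin, many sites may be unaffected, and an antibody obstructed by a glycan could shift values the other way. To find her own bias, she should divide at least two independent harvests between both routes and see whether each site's difference exceeds the variation between productions.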